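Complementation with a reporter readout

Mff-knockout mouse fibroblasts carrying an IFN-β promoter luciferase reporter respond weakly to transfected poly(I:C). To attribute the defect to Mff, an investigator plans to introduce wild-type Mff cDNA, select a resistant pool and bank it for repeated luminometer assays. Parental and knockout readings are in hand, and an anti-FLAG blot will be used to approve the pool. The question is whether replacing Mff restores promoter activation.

A selected pool can pass that blot and still respond like the knockout. Stably expressed Mff can become excessively phosphorylated at its AMPK site, serine 146 (numbering varies by isoform). This form supports fission, whereas MAVS signaling needs the unphosphorylated form. Neither abundant protein nor normal mitochondrial shape therefore qualifies the pool.

Complement transiently instead. Lipofect about 1.25 µg of wild-type Mff plasmid per well of a six-well plate and omit selection. Give parental and knockout controls equal empty vector. After roughly 24 hours, transfect the well-fed cells with 1 µg/mL low-molecular-weight poly(I:C), leaving some wells unstimulated. Begin with an eight-hour reading and pilot the timing, because luciferase lags mRNA.

Blot companion wells and compare phosphorylated Mff divided by total Mff with the parental ratio. A dim signal with a high ratio cannot exclude a role for Mff. The evidence for this effect is limited to plasmid-selected fibroblasts, so check each pool.

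If banking is essential, use non-phosphorylatable S146A beside wild-type, S146D and vector pools. It restores induction but largely escapes AMPK control.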